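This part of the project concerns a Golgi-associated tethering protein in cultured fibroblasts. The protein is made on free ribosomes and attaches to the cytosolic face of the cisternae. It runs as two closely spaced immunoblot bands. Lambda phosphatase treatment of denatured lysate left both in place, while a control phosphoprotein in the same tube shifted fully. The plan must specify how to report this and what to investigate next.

Report the doublet as insensitive to lambda phosphatase, and proceed to cleavage and alternative initiation. Retesting after PNGase F is needed when a protein carries N-glycans, since such doublets sometimes merge only with both enzymes. This tether stays on the cytosolic side and never meets the luminal glycosylation machinery, so the existing digest can be read as usual. We will compare blots using antibodies against each terminus and inspect the transcript for alternative start sites. The report will note that resistant phosphate, or phosphate that causes no shift, remains possible.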